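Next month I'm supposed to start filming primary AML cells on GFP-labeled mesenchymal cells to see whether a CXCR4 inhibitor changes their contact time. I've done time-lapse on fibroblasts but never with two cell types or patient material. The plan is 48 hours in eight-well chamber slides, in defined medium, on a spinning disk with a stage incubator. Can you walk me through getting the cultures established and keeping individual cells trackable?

Aim for sparse, lightly labeled AML cells on a flat monolayer, and pilot the full 48 hours before testing drug.

- Seed MSC on fibronectin-coated, coverslip-bottom slides at about 20,000 per square centimeter, two days ahead. Switch to defined medium the day before.
- Thaw AML dropwise into warm medium with DNase and rest for a few hours. Remove dead cells if viability is below about 80%. SCF, FLT3 ligand and IL-3 at around 20 ng/mL help survival.
- Label with about 0.5 micromolar CellTrace Far Red and add 3,000 to 5,000 cells per well, leaving the existing medium in place. If tracks cross, go sparser.
- Equilibrate on the stage for an hour with humidity and CO2. Use 20x, hardware autofocus, three to five planes and gentle stage moves, since blasts drift.
- Capture AML every two minutes and GFP less often, at minimal power. Track in TrackMate and check a subset manually.

Primary blasts added in fresh serum-free medium can detach MSC, though this may matter less at your low density. If holes or clumps appear, try adding them in centrifuged defined medium conditioned on spare MSC for three days, as one third of the final volume. Use it in both arms, since it contains CXCL12.

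Run vehicle and inhibitor on the same slide, with a barely illuminated well to reveal phototoxicity. Check surface CXCR4 after resting, since thawing can lower it.

Define contact beforehand as overlap plus sustained low motility, because on a monolayer nearly everything touches stroma. Subconfluent MSC are better for scoring discrete contacts. Treat truncated contacts as censored and patients as your replicates. If identities keep swapping, film shorter windows every 30 to 60 seconds.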